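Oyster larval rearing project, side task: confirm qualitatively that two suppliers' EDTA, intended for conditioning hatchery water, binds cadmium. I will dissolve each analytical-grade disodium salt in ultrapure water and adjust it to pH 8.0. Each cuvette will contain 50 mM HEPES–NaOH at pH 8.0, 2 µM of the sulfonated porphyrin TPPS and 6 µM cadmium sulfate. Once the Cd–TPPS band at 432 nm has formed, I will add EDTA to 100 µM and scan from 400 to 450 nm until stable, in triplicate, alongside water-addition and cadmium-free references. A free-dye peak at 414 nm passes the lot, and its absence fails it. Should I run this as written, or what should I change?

The test fails a lot whenever the 414 nm peak stays absent, so the main issue is whether good EDTA could leave the band near 432 nm. That would be a serious objection with a metal locked inside the porphyrin. Cadmium, however, is too large to fit well, sits out of the ring plane and is labile. EDTA binds it far more strongly at pH 8 and is present in roughly seventeenfold excess. Release need not be instantaneous, but scanning until stable allows for that.

Protonated TPPS is the next candidate, since its band near 434 nm could pass for the cadmium complex, and disodium EDTA is mildly acidic. That species only becomes important around pH 5, though. With the stocks adjusted to pH 8.0 and 50 mM HEPES against 100 µM EDTA, the cuvette cannot get there. Contaminating zinc could trap dye in a form that EDTA does not readily strip, but erasing the free peak would take nearly 2 µM, which is implausible with ultrapure water and clean reagents. The cadmium-free reference would also expose such contamination in the buffer.

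A false pass would require free dye to appear without chelation. Dilution or spontaneous dissociation would show up in the water-addition reference, as would any dye that never bound cadmium. Bleaching would reduce absorbance rather than produce a peak matching the cadmium-free spectrum only after EDTA addition. Calcium and magnesium will compete for EDTA in hatchery water, but that bears on dosing, whereas the claim here is only that each product binds cadmium.

Run it as written. I am confident that return of the 414 nm peak, read against the references already included, is a sound qualitative test of cadmium binding for both suppliers' EDTA.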